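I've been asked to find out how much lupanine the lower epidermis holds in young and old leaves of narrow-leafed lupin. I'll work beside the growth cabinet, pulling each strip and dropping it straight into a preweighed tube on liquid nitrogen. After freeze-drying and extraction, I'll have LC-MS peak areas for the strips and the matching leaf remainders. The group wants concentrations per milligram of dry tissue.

Lupin peels make me think of the trouble with feeding experiments. In a bitter cultivar, lower epidermis left in B5 labeling medium loses practically its whole alkaloid content within six hours. If I were tracing synthesis, I would feed the leaf first and take it apart afterward.

My strips, though, go from forceps to freezing with no incubation, and I only need what they already contain. That loss has no opportunity to occur, whatever lies behind it. Peeling first suits this job.

I'll take both leaf ages from each plant, avoid strips with green tissue attached, and freeze the remainders just as promptly. After recording dry masses, I'll add an internal standard, extract everything alike and read the amounts from a lupanine calibration curve. Dividing by mass gives the concentrations, which I'll compare within plants.

My report will describe where lupanine is held, since content alone doesn't locate synthesis, and will note that the remainder includes upper epidermis. I'll weigh the tubes and collect as planned.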